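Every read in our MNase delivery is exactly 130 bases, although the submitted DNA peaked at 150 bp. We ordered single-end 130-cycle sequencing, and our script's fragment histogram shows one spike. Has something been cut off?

Nothing has been cut off your DNA. A 130-cycle run reads 130 bases from one end of each molecule, so the last 20 or so bases of a 150 bp fragment simply go unread. Your script is plotting read length, because single-end data do not directly give the length of fragments longer than the read.

The data are still good for nucleosome mapping:

1. Trim adapters, since inserts shorter than 130 bp will read through into them, and then align as single-end.
2. Estimate the average fragment length by strand cross-correlation, for example with phantompeakqualtools. Expect about 150 bp, and take care not to mistake the artefactual peak at the 130-base read length for it.
3. Place each nucleosome centre about 74 bp from the read's 5′ end, in the direction of the read, or extend reads to 150 bp for coverage. Using the read midpoint would put each strand about 10 bp off.

For the size distribution, use the library's Bioanalyzer or TapeStation trace and subtract roughly 120–140 bp of adapter. If you need individual fragment lengths, for size filtering or V-plots, ask the facility to rerun the leftover library as paired-end. Reads of 50 bases from each end are plenty, and standard Illumina libraries need no new prep.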